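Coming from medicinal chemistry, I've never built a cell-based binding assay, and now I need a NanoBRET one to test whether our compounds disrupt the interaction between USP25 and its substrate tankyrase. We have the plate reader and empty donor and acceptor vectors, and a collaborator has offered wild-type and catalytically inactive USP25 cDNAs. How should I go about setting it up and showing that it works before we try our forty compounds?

Use wild-type USP25, tagged at its N terminus. Its extreme C terminus binds tankyrase's ankyrin repeats, so that end should stay free. Binding doesn't need an inactive enzyme, and catalytic mutants can accumulate ubiquitin and complicate the readout.

Make NanoLuc and HaloTag fusions of each partner, trying tankyrase tagged at either end. Also make USP25 lacking its last seven or so residues as your nonbinding control. If full-length tankyrase expresses poorly or forms puncta, use its ankyrin region.

Transfect HEK293T cells in six-well plates with 2 µg acceptor and 200, 20 or 2 ng donor. Next day, replate 20,000 cells per well in white 96-well plates, in phenol-red-free Opti-MEM with 4% serum, with and without 100 nM HaloTag 618 ligand. The following morning, add substrate and read at about 460 and 618 nm within ten minutes. Divide acceptor by donor and subtract the no-ligand ratio.

Choose the pairing that best separates wild type from the truncation. You're ready when the signal saturates with increasing acceptor, untagged USP25 competes it away, and Z′ reaches about 0.5.

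Run triplicate eight-point, threefold dilutions from 30 µM for two to four hours, with matched DMSO below 0.5%. Counterscreen against an unrelated pair such as p53 and MDM2, and watch raw donor counts, which flag toxicity, luciferase inhibition and changing protein levels.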